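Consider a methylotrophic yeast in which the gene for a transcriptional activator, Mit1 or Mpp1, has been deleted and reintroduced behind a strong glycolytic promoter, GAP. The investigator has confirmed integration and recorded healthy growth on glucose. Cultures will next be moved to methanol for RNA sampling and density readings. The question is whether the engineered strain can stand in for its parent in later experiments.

Growth readings on methanol are the end of a chain. Methanol induces the activator, which turns on alcohol oxidase to make formaldehyde and dihydroxyacetone synthase (DAS) to consume it.

Let N be the induced native activator level and g the output of one GAP-driven copy on methanol. With n copies, relative supply is roughly ng/N. After the shift, N rises sharply while g can fall, so one copy falls short. Expect weaker targets, with slow growth in Komagataella phaffii and none in Candida boidinii. The procedure follows from this ratio.

1. Vary n from one to three, alongside a native-promoter complement.
2. Measure activator and target transcripts before shifting and hourly for four hours, since an early lead can reverse. Normalize to ACT1 and calibrate everything to the glucose-grown control.
3. Track growth and supernatant formaldehyde over several days.
4. Select the smallest n matching control growth and clearance, since excess can also harm.

Few strains have been characterized, so determine n yourself. Raising n adds no methanol regulation, so concentration responsiveness still requires the native promoter.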